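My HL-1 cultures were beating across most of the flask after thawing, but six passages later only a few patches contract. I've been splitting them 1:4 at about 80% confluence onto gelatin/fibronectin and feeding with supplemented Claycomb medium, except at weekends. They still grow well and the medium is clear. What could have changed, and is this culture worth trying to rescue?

Most likely, splitting 1:4 before confluence has favored fast-growing, less differentiated cells. HL-1s need high density to keep beating. If you have an early vial, thaw it now, since a rescued culture may remain a changed population. Split only when the cells are fully confluent and beating, at 1:2 or 1:3.

The weekend gap probably contributes, because norepinephrine oxidizes quickly. Feed daily with about 5 mL per T25, or give double volume late on Friday and feed early on Monday.

Next, check the medium's age and your serum. Use 100 µM norepinephrine from a frozen stock made monthly in 30 mM ascorbic acid, plus 2 mM glutamine and 10% FBS. Keep complete medium dark and use it within two weeks. If the decline followed a new FBS lot, switch to an HL-1-qualified one, as serum can support growth without supporting beating.

The remaining patches justify a rescue attempt lasting two passages. Feed daily with fresh medium and hold the cells at confluence for a day or two before splitting 1:2. Judge beating straight from the incubator, because cooling suppresses it. If only the new thaw beats well, discard the old culture. If both struggle, try different serum and medium lots. Once you have widespread beating, freeze plenty of vials and save a short video as your benchmark.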